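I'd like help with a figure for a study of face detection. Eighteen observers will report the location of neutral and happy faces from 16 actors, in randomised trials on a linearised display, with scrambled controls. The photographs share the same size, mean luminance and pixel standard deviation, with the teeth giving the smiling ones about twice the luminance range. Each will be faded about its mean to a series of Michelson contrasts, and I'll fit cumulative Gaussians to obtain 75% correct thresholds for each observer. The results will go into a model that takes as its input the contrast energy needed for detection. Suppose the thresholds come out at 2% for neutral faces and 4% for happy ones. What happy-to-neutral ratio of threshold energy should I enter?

My first impulse is to square the threshold ratio and get four, but I should consider what reaches the observer's eye on each trial. Contrast energy is squared contrast summed over the image, so for equal size and duration it follows RMS contrast squared. Michelson contrast depends only on the brightest and darkest points, which in a smile are strongly influenced by a small patch of teeth.

The originals have the same mean and standard deviation, but the happy faces have twice the range. Fading scales range and standard deviation together, so at equal Michelson contrast the observer sees a happy face with only half the RMS contrast of a neutral one. A happy face at 4% and a neutral face at 2% have therefore been faded by the same factor and deliver the same energy.

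Could the bright teeth spoil this by shifting the Michelson denominator? At these low contrasts, the maximum plus minimum stays within a few percent of twice the mean, far too little to restore a fourfold difference. The observer might use the teeth as a local cue, but that would not change the physical energy present at threshold.

I would enter a ratio of about 1, calculated as (4/2 × 1/2) squared. Entering 4 would build in a happy-face disadvantage created by the contrast metric. Since the range ratio is only approximately two, I would get the final value by computing each displayed image's energy and refitting, and I would plot the thresholds as RMS contrast or energy.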